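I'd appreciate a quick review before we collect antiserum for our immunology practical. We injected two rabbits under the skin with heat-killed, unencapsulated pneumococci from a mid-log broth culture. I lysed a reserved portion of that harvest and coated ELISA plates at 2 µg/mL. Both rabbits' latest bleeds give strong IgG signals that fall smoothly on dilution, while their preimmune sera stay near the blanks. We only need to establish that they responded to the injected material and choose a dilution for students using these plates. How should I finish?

Your assay suits the job, so finish with an ordinary titration. Broth lysate becomes a concern when antibodies arise from nasal carriage. Pneumococci grow there as aggregates and biofilms, and a broth coating can underrepresent their antigens enough to obscure a response. Those sera warrant parallel testing on lysate from a well-formed biofilm.

Your rabbits received killed cells from the very harvest that supplied the coating. The growth state of the immunogen already matches the test antigen, and you have no need to grow biofilms.

1. Run duplicate serial dilutions of each rabbit's immune and preimmune sera on the same plate, with wells lacking serum as blanks.
2. Subtract the blanks and apply one predefined cutoff based on the preimmune readings.
3. Record the endpoint titer as the reciprocal of the last dilution above that cutoff.
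4. Choose a class dilution in the steep middle of the curve, where preimmune binding is negligible, and freeze the antiserum in aliquots.

You can report the rise over preimmune serum as a response to the injected preparation.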